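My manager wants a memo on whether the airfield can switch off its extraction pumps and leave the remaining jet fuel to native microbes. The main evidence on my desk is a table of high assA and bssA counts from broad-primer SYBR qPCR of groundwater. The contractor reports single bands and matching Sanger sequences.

Ordinarily I would accept those checks and call the counts conservative. That overlooks unrelated products of similar length, each too rare for Sanger sequencing to reveal, which together can inflate the fluorescence. We could stop pumping on the strength of the wrong genes.

I will request uncontaminated airfield wells and deep sequencing of high, low and background products. Multiplying counts by their confirmed target read fractions will roughly show whether enrichment holds. Even then, genes show only potential, so I also want alkylsuccinates and benzylsuccinates measured before advising.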